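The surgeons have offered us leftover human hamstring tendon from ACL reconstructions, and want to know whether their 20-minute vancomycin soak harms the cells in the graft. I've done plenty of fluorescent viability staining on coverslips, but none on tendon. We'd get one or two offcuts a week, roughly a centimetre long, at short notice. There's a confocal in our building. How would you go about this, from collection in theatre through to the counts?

I'd split each offcut lengthwise, comparing 20 minutes in their vancomycin (usually 5 mg/mL) with saline. With ethics approval and consent arranged, leave pots of medium in theatre's fridge and collect before the soak.

- Rinse, then cut 0.5 to 1 mm slices along the fibres, since dye penetrates tendon poorly.
- Rock in serum-free medium with 10 µM calcein AM, 4 µM ethidium homodimer and 10 µg/mL Hoechst for 60 to 90 minutes at 37°C.
- Take five 10x stacks per half, below the blade damage, including tissue near the soaked surface.
- Count blind in Fiji, comparing halves across roughly eight patients.

Practise on the first offcut, including fresh and ethanol-killed slices. Dense collagen can exclude calcein while admitting ethidium, so healthy tissue reads dead. If fresh slices show many Hoechst-only nuclei, slice thinner or try 1 mg/mL Collagenase P for an hour at 37°C before staining. That's an intervertebral disc recipe, so check in tendon that it restores green without lowering red counts in killed slices.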